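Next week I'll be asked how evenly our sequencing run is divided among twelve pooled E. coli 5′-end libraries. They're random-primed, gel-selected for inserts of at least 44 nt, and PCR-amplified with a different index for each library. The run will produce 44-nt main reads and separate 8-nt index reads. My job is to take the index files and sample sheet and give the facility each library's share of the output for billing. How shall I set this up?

I'll count the index reads by library and divide by the total, just as I would for any pool.

Libraries like these often contain inserts shorter than the gel cut implies, so their main reads run into 3′ adapter. That matters when someone requires those reads to match the genome along their whole length, because loci with short inserts then lose counts. My job uses only the separate index reads and involves no genome alignment. A cluster with a short insert reports its index just as a cluster with a long insert does, and each is one unit of output for billing.

The steps are straightforward.

1. I'll take the twelve index assignments from the sample sheet, in the orientation that the instrument reports.

2. I'll gather the index files from every lane used for the pool and count the clusters that pass the instrument's filter, once each.

3. I'll assign each index read using the facility's normal mismatch allowance. Anything that fits no library, or fits more than one, goes into an undetermined row.

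4. For each library, I'll calculate its percentage as 100 × (its assigned reads / all assigned reads). I'll give the undetermined reads separately as a percentage of all passing reads, so that the denominators are clear.

5. To describe evenness, I'll divide each library's share by one twelfth, or about 8.3%. A value of 1 means that it received exactly an equal share, and 0.5 means that it received half of that.

6. I'll put the library name, index name, read count, percentage and ratio into one table, with the run identifier at the top.

Those numbers answer the facility's question directly. I'll send the table as soon as the counting finishes, and they can divide the bill by the percentages.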